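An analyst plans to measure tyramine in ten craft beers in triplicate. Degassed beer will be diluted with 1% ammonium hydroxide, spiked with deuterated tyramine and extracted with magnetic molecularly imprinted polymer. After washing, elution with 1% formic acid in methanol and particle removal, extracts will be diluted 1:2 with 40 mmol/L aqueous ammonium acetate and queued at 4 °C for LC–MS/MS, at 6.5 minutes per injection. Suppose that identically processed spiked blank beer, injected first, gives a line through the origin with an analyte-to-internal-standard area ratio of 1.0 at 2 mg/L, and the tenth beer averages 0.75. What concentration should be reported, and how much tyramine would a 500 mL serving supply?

The calibrators are injected first, while the tenth beer may come at the end of 30 sample injections. At 6.5 minutes each, that is a wait of about three and a quarter hours, or somewhat more with blanks. Could enough tyramine disappear in that time to make the last beer read low?

That would require both an appreciable loss and one that affected tyramine differently from its internal standard. Tyramine is a fairly stable amine, without the easily oxidised catechol group of dopamine, and a few hours at 4 °C in mildly acidic aqueous methanol is gentle storage. The polymer has been removed, so it cannot rebind anything. The deuterated standard also sits in the same vial, where any slight degradation, adsorption or evaporation would affect both forms essentially equally and leave their ratio intact. The wait will not materially change the result.

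The calibration slope is 1.0 divided by 2 mg/L, or 0.5 per mg/L, so a ratio of 0.75 corresponds to 1.5 mg/L. The calibrators were prepared in beer and went through the same dilutions and extraction, so this is already the concentration in the original beer and needs no further dilution factor.

The analyst should report 1.5 mg/L, and a 500 mL serving would supply 0.75 mg of tyramine.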